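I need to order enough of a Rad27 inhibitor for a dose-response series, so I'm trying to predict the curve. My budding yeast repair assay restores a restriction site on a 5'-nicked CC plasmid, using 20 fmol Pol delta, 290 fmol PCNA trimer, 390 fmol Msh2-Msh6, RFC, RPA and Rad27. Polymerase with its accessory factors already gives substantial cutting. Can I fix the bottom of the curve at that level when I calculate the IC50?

No, expect full Rad27 inhibition to take you close to zero. Your Msh2-Msh6 is about 1.3 times your PCNA trimer, and through PCNA interaction, independently of mispair binding, it nearly abolishes Pol delta strand displacement. Yield recovers only with working nuclease. The polymerase-only product, recognizable by one slow, flap-bearing fragment, would set the floor too high and distort your IC50.

Measure the floor with Msh2-Msh6 and solvent but no Rad27, and fit normally migrating product against it. Verify that extra PCNA restores cutting in a duplicate of that control.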